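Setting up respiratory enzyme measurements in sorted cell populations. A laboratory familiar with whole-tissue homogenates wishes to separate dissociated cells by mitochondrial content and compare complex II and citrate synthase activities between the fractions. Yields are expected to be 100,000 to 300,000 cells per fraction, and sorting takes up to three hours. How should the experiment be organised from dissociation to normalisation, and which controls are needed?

Sort live cells on MitoTracker Green, freeze them as pellets, and assay both enzymes from one small lysate per fraction. First run a dilution series of unsorted cells, roughly 5,000 to 50,000 per well, because complex II sensitivity will determine how many replicates are affordable. Do this with and without dye, since MitoTracker Green can lower complex II activity in intact cells despite washing, and it is uncertain whether that persists in lysates. If it does, the brightest fraction could lose most, so find a dose that leaves activity unchanged, or sort on matrix-targeted GFP if the cells can express it uniformly.

Dissociate gently and stain at a fixed cell density with 50 to 100 nM dye for 30 minutes at 37°C. Add a viability dye and collect the top and bottom quarters of live singlets within one cell type and a narrow scatter gate, otherwise the sort largely separates by size. Use a 100 µm nozzle, keep everything at 4°C, and collect fractions simultaneously into BSA-coated tubes. Wash in protein-free PBS, recount, snap-freeze and store at −80°C.

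Resuspend at about 5,000 cells per µl in 25 mM potassium phosphate and freeze-thaw three times. Assay in 50 µl in 384-well plates at 30°C. For complex II, preincubate with 20 mM succinate for ten minutes to relieve oxaloacetate inhibition, then follow 80 µM DCPIP at 600 nm with 50 µM decylubiquinone, rotenone and antimycin A. For citrate synthase, follow 412 nm with 0.1 mM DTNB, 0.3 mM acetyl-CoA and 0.1% Triton X-100 at pH 8, starting with 0.5 mM oxaloacetate. Reserve most of the lysate for complex II, and pool sorts if its signal is marginal.

Include malonate and no-oxaloacetate blanks, plus a familiar homogenate on every plate. Compare fresh unstained cells, fresh stained cells, stained cells held cold for three hours, and cells sorted through the live gate alone to separate dye, delay and sorting effects. Reanalyse a little of each fraction for purity.

Report both activities per cell, then their ratio, paired across at least three independent preparations. Protein is a weaker denominator because residual BSA distorts it. Higher citrate synthase per cell confirms that the sort worked, while a changed ratio suggests that the mitochondria themselves differ, provided dye inhibition has been excluded.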